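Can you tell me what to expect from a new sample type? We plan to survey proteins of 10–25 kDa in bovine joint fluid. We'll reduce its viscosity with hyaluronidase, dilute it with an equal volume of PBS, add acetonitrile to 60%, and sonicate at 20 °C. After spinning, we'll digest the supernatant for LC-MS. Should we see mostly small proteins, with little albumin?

You are relying on a liquid extract to speak for a sample whose solids get discarded. Anything that favours the solid is then underreported, however precise the instrument. This happens with dye-stained bacterial films, where ethanol can leave more dye on treated films than on controls and so conceal a real increase.

Your unread solid is the precipitate. I would expect little albumin in the liquid, but I suspect that you'll lose small proteins too, and might wrongly list them as absent from the joint. In serum, PBS causes them to precipitate at lower acetonitrile percentages, so that they leave with the abundant proteins. The mechanism isn't known, and joint fluid may behave differently.

The combination that separates the two groups in serum is plain water with 60% acetonitrile. Try 50 µL of fluid, 50 µL of water and 150 µL of solvent beside your PBS version. Simply retreating to 50% would probably leave more albumin. Screen 45–70% in five-point steps, following albumin by gel staining and a few expected small proteins by immunoblot, in pellets as well as supernatants. If salt is responsible, water should keep more of them in solution. If no percentage separates them from albumin, dilute with more water before reducing the solvent.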